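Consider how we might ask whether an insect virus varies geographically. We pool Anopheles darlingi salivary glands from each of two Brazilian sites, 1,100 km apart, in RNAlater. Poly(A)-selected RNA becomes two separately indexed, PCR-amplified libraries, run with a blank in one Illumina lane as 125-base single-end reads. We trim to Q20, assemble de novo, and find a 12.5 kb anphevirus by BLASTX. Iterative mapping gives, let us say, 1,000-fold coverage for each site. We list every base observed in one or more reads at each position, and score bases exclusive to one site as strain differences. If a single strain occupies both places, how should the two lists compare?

I start with what earns a base its place on the list: a single read. That read could reflect a viral variant, but also a reverse transcription, PCR or sequencing error. Q20 trimming still permits error probabilities approaching 1%, although most retained bases will be better.

What would I see with no viral variation whatsoever? Taking a rough error rate of 0.1%, 1,000-fold coverage gives one wrong read per position. Each of the three alternative bases then has about a 28% chance of appearing in a library, and about a 40% chance of appearing in exactly one of the two. Across 37,500 possible alternatives, that gives roughly 15,000 exclusive bases. Even a tenfold lower error rate leaves over 2,000. Recurrent errors would shift these figures, and sampling of real rare variants would add differences. The blank cannot reveal any of this, since the errors arise in genuine viral reads.

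I also wonder whether index misassignment could make the lists agree. At a typical level of around a percent or less, it could put one site's true alleles on the other's list, hiding real differences, but would share too few reads to reconcile the errors.

So I expect a single strain to give very different lists, with thousands of falsely site-exclusive bases, even though the consensus sequences should be identical or nearly so. I would compare consensuses and allele frequencies, requiring minor variants to reach a few percent on both strands and to recur in independently prepared libraries from the same RNA.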